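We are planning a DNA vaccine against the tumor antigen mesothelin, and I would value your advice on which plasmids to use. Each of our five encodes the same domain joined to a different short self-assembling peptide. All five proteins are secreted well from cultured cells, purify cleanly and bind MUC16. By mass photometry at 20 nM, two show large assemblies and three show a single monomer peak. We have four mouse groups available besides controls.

Include apparent monomers among your four. Mass photometry examines very dilute protein, and fusions with no detectable assembly can still be much more immunogenic, including when delivered as DNA.

Choose varied peptides, giving extra credit for reproducibly slower dissociation from immobilized MUC16, or better lymph node retention of labeled protein at 72 hours, relative to unfused antigen. Neither is a proven predictor or grounds for exclusion. Then compare antibody responses with an equal dose of plasmid encoding the unfused domain, checking expression because it can also shift titers.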